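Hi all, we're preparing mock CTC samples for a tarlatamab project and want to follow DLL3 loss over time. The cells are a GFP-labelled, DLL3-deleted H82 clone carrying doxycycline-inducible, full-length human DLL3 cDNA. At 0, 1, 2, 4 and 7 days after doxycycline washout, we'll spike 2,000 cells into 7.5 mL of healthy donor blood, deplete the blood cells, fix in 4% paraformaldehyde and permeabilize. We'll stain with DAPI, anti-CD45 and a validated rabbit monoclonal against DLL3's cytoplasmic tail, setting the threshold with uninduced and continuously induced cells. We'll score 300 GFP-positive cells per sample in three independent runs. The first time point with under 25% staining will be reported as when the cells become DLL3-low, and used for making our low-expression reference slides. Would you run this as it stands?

The main question is whether a cytoplasmic tail antibody can follow loss of a target that tarlatamab binds from outside. A construct lacking the tail would defeat it, but this one is full length, and the deletion removes endogenous DLL3 as a competing signal. Washout shuts down synthesis of the whole protein, so both ends should decline. Permeabilization does expose intracellular DLL3, which need not disappear at the same rate as the surface pool. That would matter for a claim about drug sensitivity, but the stated outputs are a staining time course and reference slides, for which total cellular DLL3 is an appropriate measure.

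Residual doxycycline or slow protein turnover could delay the decline, but the slides would still be made from cells measured to be low. Promoter leak is included in the uninduced baseline. Loss of DLL3 should not hide cells from the count, since enrichment removes blood cells and identification relies on GFP.

Scoring 300 of 2,000 cells requires 15% recovery, which is reasonable for depletion. Near 25% positivity, the counting standard error is 2.5 percentage points, and three runs will show whether the crossing is reproducible. The result will be the first sampled day below the cutoff, which is sufficient for choosing a harvest day.

The remaining way to obtain convincing but falsely low slides would be for blood processing or fixation to erase the signal. The design already contains the comparison that would expose this: day 0 cells pass through the whole procedure while fully induced, and can be judged against the induced and uninduced controls. Processing is also the same at every time point, so it is an unlikely source of a progressive decline.

The protocol can be run as it stands, with high confidence that it suits the stated purpose.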